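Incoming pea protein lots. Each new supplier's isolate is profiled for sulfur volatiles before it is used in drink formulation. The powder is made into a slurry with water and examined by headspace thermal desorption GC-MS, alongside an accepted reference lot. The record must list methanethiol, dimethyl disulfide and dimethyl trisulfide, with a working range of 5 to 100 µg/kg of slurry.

1. Set aside steel-cored probes. Whatever the coating promises, they can fail to register methanethiol and may enlarge polysulfide peaks.
2. Enclose an SPME thin film and one glass-jacketed PDMS stir bar above unstirred slurry for 150 minutes at 40 °C. One contributes area, and the other contributes capacity.
3. Desorb them together so that everything collected enters one run.
4. Verify with slurry given only methanethiol, near 10 µg/kg, because success varies between labs. The thiol should appear while the disulfide and trisulfide stay level.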